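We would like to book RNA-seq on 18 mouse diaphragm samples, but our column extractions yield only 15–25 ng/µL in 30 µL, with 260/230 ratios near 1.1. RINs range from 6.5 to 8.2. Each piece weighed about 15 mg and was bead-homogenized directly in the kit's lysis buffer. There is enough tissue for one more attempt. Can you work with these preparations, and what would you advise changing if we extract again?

Yes, these preparations are probably usable, so I would hold the remaining tissue in reserve. You have about 450 to 750 ng per sample, and most stranded library kits work well from 100 to 200 ng. A 260/230 near 1.1 is common in dilute column eluates and usually reflects a little guanidine carryover, which seldom affects library preparation.

Before booking, measure the concentrations by Qubit or RiboGreen, since absorbance can overestimate at this level, and confirm the facility's minimum input. If the RNA hasn't had DNase, treat it and follow with a small cleanup column, eluting in 15 µL. Otherwise, clean up only if the facility requires it, because you will lose some material.

With RINs of 6.5 to 8.2, I would use ribosomal RNA depletion for all 18, prepared in one batch, with about 40 million read pairs each. Poly(A) selection is cheaper and reasonable for gene-level counts, but gives more 3′ bias in the poorer samples. Check that RIN doesn't track with experimental group. If Qubit shows much less RNA than expected, switch to a low-input kit.

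Your yield is low, as 15 mg should give several micrograms. The likeliest reason is that contractile proteins and collagen clogged the column, followed by incomplete disruption of this tough tissue. Viscous lysate or slow flow suggests the former, and visible fragments the latter.

If you extract again, trim away the central tendon, pulverize the tissue frozen, and drop it into 1 mL of TRIzol before it thaws. Bead-beat for two rounds of two minutes at 25 to 30 Hz, cooling between rounds, and spin out the debris. Add 200 µL of chloroform, separate the phases, and load the aqueous layer onto a column with an equal volume of 70% ethanol. Include on-column DNase, an extra wash and a dry spin. A fibrous tissue kit with proteinase K is a good phenol-free alternative. Practice on spare muscle first, and use one method for all 18.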